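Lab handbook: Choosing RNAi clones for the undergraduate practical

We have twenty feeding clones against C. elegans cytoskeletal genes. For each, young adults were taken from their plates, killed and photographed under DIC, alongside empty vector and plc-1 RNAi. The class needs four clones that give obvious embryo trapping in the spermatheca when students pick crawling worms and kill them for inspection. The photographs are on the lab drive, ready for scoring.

Select these clones by counting occupied spermathecae. That count can mislead when the question is whether a gene contributes to contractility at all. A knockdown may look normal off the plate yet fail transit when immobilized, possibly because crawling helps push embryos through, so a gene discovery screen needs movies before discarding candidates. Here the required phenotype is strong trapping in freely moving worms, which is what the photographs record.

1. Score the controls first. Most empty vector spermathecae should be empty, and nearly all plc-1 spermathecae should be full. A weak plc-1 result suggests that feeding or staging needs attention before the batch can be trusted.
2. Hide the clone names and confirm that the animals are young adults. This keeps expectations and age differences from shaping the ranking.
3. Mark each clearly visible spermatheca as occupied or empty. Note embryo fragments separately, since students will come across them and need to know what they are.
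4. Divide the number occupied by the number scored for each clone. Compare this fraction with empty vector from the same batch, because even healthy worms are sometimes caught partway through a transit.
5. Take the four clones with the highest fractions, provided that they stand well clear of the control. Beginners scoring a few worms need a large difference. Either slow passage or complete blockage will give them full spermathecae to see.
6. Repeat those four on fresh plates, following the class schedule. RNAi strength varies, and the effect has to be dependable on the day.
7. Record the remaining clones as not selected for the practical, with their counts. This wording makes no claim about what the genes do.

No filming is needed for this decision. A defect that appeared only in immobilized worms would never show up on the students' slides.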